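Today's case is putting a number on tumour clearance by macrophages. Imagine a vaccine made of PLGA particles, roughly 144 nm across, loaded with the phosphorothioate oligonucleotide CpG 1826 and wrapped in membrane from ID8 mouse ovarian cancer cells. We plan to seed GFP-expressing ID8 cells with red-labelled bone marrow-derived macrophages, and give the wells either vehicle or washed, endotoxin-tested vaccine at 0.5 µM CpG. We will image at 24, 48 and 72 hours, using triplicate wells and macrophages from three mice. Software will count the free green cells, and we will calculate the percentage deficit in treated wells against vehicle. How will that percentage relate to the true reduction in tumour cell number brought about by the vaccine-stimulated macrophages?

Let's first ask what the particles do to ID8 cells directly. PLGA yields acid, but slowly and into buffered medium. The membrane coat may encourage uptake, but carries no cytotoxic drug. Phosphorothioates stick to proteins, yet 0.5 µM is only about 3 µg/mL, an ordinary stimulating dose, and macrophages are far more responsive to CpG. Washing and endotoxin testing deal with the obvious contaminants. To rival macrophage activity, direct growth inhibition would need to reach tens of percent, which we wouldn't expect.

Now we take the labels and the dish. GFP fades after death or engulfment, so those cells correctly leave our count. Red dye transfer or overlap with spreading macrophages could hide living cells, but this needs to be both substantial and unequal between treatments to distort the ratio much. With separable cells, it should be minor. Finally, vehicle wells could run out of plastic by 72 hours and shrink the deficit, so we use subconfluent time points.

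We should therefore expect the percentage to approximate the true macrophage-mediated reduction relative to vehicle. It includes engulfment, other killing and slowed division, so we report it as a net reduction in tumour cell number. Vaccine-treated ID8 cells alone would confirm this cheaply, and should show little change.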